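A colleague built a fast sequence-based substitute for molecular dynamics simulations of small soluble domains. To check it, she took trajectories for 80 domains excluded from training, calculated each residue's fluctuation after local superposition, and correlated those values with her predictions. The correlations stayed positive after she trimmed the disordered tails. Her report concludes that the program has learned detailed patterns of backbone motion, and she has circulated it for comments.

Most people would start with the same correlation and the same trimming. Yet simulated loops usually fluctuate more than helices and strands, so recognizing secondary structure could explain her whole result.

The report needs a direct contest with that explanation. She should predict secondary structure from each sequence and score helix as 1, strand as 2 and coil as 3. For every domain, she should calculate Spearman's correlation with the fluctuations, averaging tied ranks, for both her program and this three-level score. She should then subtract the latter correlation from the former and report both medians, the median difference and a Wilcoxon signed-rank test. Her conclusion needs a significant paired advantage, which a higher median does not guarantee.

She should also score a structure-based simulator such as CABSflex as a practical upper reference. Against NMR ensembles, roughly 0.7 is excellent, but trajectories may allow a different level, so she must measure it here. Success would support a claim about ranking simulated fluctuations, leaving their real sizes and timescales untested.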